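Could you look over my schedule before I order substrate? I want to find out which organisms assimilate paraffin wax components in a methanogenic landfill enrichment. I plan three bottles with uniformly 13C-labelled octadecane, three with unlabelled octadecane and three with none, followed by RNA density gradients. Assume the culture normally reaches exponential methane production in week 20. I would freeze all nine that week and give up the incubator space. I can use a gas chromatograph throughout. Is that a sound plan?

Keep the three treatments, but make week 20 provisional. Your usual timing comes from unlabelled octadecane and does not tell you when the labelled bottles will grow. With uniformly labelled hexadecane, methanogenic enrichments can run many weeks behind their unlabelled controls. Whether the heavy isotope or an impurity causes this is unsettled. Your culture and octadecane lot may not do it, but if they do, you could freeze inactive cells with little labelled RNA and compare them with growing ones.

Order enough substrate for a few more labelled bottles, and keep the incubator space for some months beyond your target. Inoculate everything from the same culture. Then put every bottle through the gas chromatograph every seven to fourteen days, subtract the methane made without substrate, and draw both curves on one plot.

If they lie on top of each other, freeze both sets together during exponential production. If the labelled curve trails, freeze the unlabelled set when it is ready, and wait to take the active labelled bottles at that same phase.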